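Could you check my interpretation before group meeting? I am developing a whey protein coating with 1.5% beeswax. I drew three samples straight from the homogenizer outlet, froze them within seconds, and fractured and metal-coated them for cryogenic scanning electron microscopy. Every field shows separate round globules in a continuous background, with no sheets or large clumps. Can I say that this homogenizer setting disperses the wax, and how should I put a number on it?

Yes, those images support that reading. Globules in a fracture become misleading when an emulsion has spent hours drying into a film. Some wax can then accumulate at the top and underside without producing a visible boundary, so stained sections and surface checks are needed. You froze your samples seconds after mixing. They had no drying period in which to develop enriched faces, and your question concerns the liquid at the outlet.

Go ahead with ordinary image analysis. Choose several fields from each sample by a fixed rule, including low-magnification views that would reveal occasional large lumps. Exclude areas badly distorted by ice crystals. Measure a few hundred globule outlines, converting each area A to an equivalent diameter with d = 2√(A/π), and count the fraction that lie in clusters.

Report the median and spread for each sample. Call the diameters apparent, since a fracture does not always expose a globule's full width. Your conclusion can be that the wax was dispersed as separate globules on leaving the homogenizer.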